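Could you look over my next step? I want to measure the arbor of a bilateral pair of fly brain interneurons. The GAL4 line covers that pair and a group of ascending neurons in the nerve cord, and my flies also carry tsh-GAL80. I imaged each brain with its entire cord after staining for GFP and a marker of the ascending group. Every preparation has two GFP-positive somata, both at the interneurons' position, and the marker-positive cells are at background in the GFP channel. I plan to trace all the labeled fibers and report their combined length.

Go ahead and trace them all. Fibers get misassigned when a group that GAL80 was expected to silence keeps its reporter and overlaps the target. Your counterstain locates the ascending neurons and shows that they lack GFP, and your complete stacks contain only the pair's labeled somata. You have therefore observed the silencing in the very specimens you will measure, and there are no neighboring arbors to exclude. Reconstruct outward from the two cell bodies in three dimensions, sum the branch lengths, and report the total for the pair in each animal.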